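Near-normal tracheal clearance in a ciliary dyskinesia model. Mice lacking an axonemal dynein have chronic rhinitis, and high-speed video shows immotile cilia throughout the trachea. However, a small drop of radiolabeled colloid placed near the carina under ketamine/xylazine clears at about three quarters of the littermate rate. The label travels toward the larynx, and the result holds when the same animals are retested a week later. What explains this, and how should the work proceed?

Most likely, breathing moves the drop without cilia. Air flows faster on expiration, pushing mucus toward the larynx even under anesthesia. That would repeat on retesting. Evidence for this airflow transport is mixed, so check it in your mice.

- Test the original drop in both genotypes immediately after euthanasia, keeping mice level and at 37°C. Normal cilia keep beating, so littermates should still clear. If mutant transport stops, suspect breathing. If it persists, suspect capillary spreading or gravity.
- Deliver 50 to 100 nL or a brief aerosol, since even a microliter dwarfs the local surface liquid. This won't remove airflow transport.
- Check whether the whole spot travels or merely broadens.

If still ambiguous, track fluorescent beads in excised, humidified tracheas, checking any directed movement for overlooked motile patches. Report ciliary transport from the euthanized groups, and live rates as total clearance. Don't subtract airflow as a constant background, since it adds little when cilia work.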